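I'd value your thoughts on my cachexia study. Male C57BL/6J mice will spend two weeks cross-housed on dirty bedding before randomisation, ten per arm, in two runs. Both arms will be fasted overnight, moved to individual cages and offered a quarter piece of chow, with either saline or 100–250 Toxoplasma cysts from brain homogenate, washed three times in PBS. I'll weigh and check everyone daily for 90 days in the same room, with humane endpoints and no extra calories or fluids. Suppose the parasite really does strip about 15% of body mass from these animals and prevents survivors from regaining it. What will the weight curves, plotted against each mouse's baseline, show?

The curves should separate clearly. Infected mice should fall to about 85% of baseline, probably during the second and third weeks, and survivors should stay near there through day 90. Controls should hold their weight and gradually gain, so the gap will probably grow beyond 15 percentage points.

Could the fast or the move to single cages blur that? Both can cause a dip, but the arms share them, and fasting losses come back within days. Use the pre-fast weight as baseline so that refeeding doesn't look like growth. The dirty bedding comes before randomisation, so it shouldn't favour either arm.

I also wonder about losing the sickest mice to humane endpoints, which can lift a group mean and mimic recovery. But you're supposing that survivors stay wasted too, so their individual curves will remain low whoever drops out. Show the numbers remaining alongside the plot.

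A 15% loss is well above daily fluctuation of a few percent, so expect a drop and a lasting low plateau in both runs.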